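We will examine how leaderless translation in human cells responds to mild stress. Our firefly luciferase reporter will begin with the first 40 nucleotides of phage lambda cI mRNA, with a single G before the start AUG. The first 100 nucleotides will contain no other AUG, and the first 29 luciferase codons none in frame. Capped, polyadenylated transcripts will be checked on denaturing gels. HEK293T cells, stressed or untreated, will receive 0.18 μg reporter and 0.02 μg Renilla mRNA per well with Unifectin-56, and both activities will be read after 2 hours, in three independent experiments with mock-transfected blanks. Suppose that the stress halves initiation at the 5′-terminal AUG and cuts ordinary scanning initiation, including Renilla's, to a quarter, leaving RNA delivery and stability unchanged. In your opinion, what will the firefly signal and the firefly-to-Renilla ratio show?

Luciferase reporters were developed for mRNAs with ordinary leaders, where nearly all active enzyme comes from the intended start codon. A leaderless transcript might lack that property. An AUG only one nucleotide from the 5′ end is poorly recognised by scanning ribosomes, so many could pass it and initiate downstream. If they made active luciferase, the signal would mix two modes of initiation and fall towards a quarter, concealing the relative resistance of the terminal AUG.

The construct largely closes that route. There is no other AUG in the first 100 nucleotides, and any out-of-frame start beyond them gives no luciferase. The earliest possible in-frame AUG would remove at least 29 residues from the enzyme. The N-terminal region of firefly luciferase is important for activity, so such a product should be essentially dark. Even frequent downstream initiation would therefore add little light. Near-cognate starts in the short cI segment could yield active enzyme, but they are inefficient and would have to rival the terminal AUG to shift the result much. Even a tenth of the untreated signal from that source would only change the stressed value from 0.50 to about 0.48.

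The method also relies on light tracking new synthesis. That is reasonable here because the RNA is delivered directly, there is no pre-existing reporter protein, and delivery and RNA stability are unchanged. The cI extension affects enzyme activity equally in both conditions, and mild stress is unlikely to inactivate either luciferase substantially within two hours.

The firefly signal should fall to about 50% of untreated and Renilla to about 25%, so the firefly-to-Renilla ratio should roughly double. That rise indicates relative resistance of leaderless initiation, whose absolute output has still halved, so both raw activities should be reported with the ratio.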